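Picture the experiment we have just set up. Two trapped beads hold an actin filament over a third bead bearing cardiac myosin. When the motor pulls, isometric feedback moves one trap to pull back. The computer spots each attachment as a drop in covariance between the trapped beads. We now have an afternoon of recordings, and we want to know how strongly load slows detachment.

Fit those events straight away, and you may conclude that myosin lets go sooner, and feels load less, than it really does. Why? Covariance can flick up to the unbound level in mid-attachment, and the computer counts a release.

So ask two things of every gap. Is it shorter than twice your covariance window? Does force on the steered bead stay away from baseline throughout? If both answers are yes, stitch the events together. Do that before you discard or measure anything, because throwing away short pieces never makes the remaining ones whole.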